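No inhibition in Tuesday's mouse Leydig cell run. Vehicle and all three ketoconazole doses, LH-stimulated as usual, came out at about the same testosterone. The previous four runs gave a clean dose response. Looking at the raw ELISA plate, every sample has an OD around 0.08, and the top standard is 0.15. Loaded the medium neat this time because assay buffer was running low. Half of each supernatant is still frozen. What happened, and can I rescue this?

Loading neat almost certainly saturated the ELISA, and your frozen supernatants should rescue the run. In a competitive assay, more testosterone gives a lower OD, so 0.08 is beyond your top standard and any dose response is hidden.

1. Get more assay buffer, or dilute both samples and standards in fresh culture medium if the kit allows.
2. Thaw on ice, mix and aliquot.
3. Rerun at your usual dilution and a further fivefold dilution, including unused medium to check for interference.
4. Use readings between about 20 and 80% of maximum binding, checking that dilutions agree after correction. Don't extrapolate from Tuesday's plate.

Only if the samples are in range and still flat would I repeat the culture with fresh ketoconazole dilutions.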